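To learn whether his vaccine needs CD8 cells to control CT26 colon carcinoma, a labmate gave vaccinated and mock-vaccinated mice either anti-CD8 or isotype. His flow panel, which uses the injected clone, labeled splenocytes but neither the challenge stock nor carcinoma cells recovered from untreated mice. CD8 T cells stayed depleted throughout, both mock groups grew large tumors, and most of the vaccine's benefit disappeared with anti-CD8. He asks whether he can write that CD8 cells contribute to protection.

Yes, he can. Depletion becomes hard to interpret when the tumor itself carries the antibody's target, because the antibody may then restrain the tumor while removing the cells that were controlling it. His carcinoma cells did not bind the injected clone, either before implantation or after growth in mice, and the splenocytes show that the stain worked. The ordinary reading applies.

He should take the log of each tumor burden on a common day. Among the isotype mice, the mock mean minus the vaccinated mean gives protection with CD8 cells present. The same difference among the anti-CD8 mice gives protection without them. Subtracting the second value from the first estimates the subset's contribution, and the interaction term of a two-factor linear model supplies its confidence interval. Since the depleted mock group grew large tumors, there was ample room above the detection limit to see any remaining benefit.

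He can report that estimate alongside his depletion counts and state that protection in this model depends largely on CD8 cells. The design needs no changes.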